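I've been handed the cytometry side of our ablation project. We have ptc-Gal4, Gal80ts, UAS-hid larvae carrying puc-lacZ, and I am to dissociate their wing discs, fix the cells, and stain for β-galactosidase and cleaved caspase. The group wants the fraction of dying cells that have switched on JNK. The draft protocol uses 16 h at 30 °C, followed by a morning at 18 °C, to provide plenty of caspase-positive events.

Plenty of events won't help me if those cells have already lost their reporter. Late apoptosis depletes it, so my double-positive fraction would be misleadingly low. Harvesting straight after a brief pulse would also undercount, because lacZ lags caspase by hours. I'll use 6 h at 30 °C, then 6 h at 18 °C, and dissect more larvae to compensate. These times are approximate, so I'll check against end-of-pulse and shifted no-hid samples. If the reporter stays at baseline, I'll lengthen recovery. If only survivors stain, I'll shorten the pulse.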